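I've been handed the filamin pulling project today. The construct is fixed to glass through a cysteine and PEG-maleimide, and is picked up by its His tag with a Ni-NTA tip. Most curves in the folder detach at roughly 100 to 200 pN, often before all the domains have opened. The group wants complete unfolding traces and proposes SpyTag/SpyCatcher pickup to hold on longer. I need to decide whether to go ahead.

Could going covalent cost me force? That concern applies when a very strong reversible handle repeatedly loads maleimide anchors to nanonewtons, probably strengthening them by ring hydrolysis. A covalent replacement, pulled just once on closed rings, loses that advantage.

But our His tag releases at a couple of hundred piconewtons at most, well before even a fresh anchor should fail. The handle is my weak link, so replacing it should help. I'll switch to SpyTag, keep the surface chemistry, and collect single tethers showing the complete filamin pattern.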